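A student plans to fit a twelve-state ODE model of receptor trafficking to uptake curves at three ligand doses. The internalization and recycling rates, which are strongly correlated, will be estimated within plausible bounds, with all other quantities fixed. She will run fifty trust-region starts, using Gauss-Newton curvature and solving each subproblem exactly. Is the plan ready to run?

Pairing an exact solver with approximate curvature invites a question, because extra freedom of movement is also freedom to follow errors. In larger biochemical models, full-space steps can produce fewer successful starts per gradient evaluation than steps limited to the gradient–Newton plane, probably for that reason. Experience varies among laboratories, so such models call for a pilot of both solvers.

The difference, however, requires directions outside the plane. This student estimates only two parameters, and the twelve states add no dimensions to her search. Two independent directions already span her whole parameter space, so a subspace solver would be solving the same subproblem.

The plan is ready. She should keep the exact solver, run the fifty starts, and count as successful those ending within two negative log-likelihood units of the best.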